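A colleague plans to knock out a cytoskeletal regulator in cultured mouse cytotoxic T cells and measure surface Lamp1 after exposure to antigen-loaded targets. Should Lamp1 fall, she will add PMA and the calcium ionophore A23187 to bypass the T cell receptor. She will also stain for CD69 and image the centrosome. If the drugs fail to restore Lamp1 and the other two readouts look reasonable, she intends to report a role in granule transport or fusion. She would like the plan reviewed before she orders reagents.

That report could assign a secretory role to a protein whose job is to keep T cells attached to targets. In these cells, PMA and A23187 induce strong CD69 but only modest Lamp1. Robust degranulation against ICAM-bearing targets still needs antigen and engagement of the integrin LFA-1, which the drugs do not supply.

Talin loss would meet all her criteria. It sharply lowers degranulation, resists drug rescue and largely spares CD69 and centrosome polarisation, yet it also reduces conjugate formation. Do LFA-1 and talin do more than hold the cells together? My best guess is that they do, with force through them helping to trigger fusion. She needs to test contact in either case.

Labs differ in how much degranulation they get from the drugs, so I would have her check as follows.

1. Give control and knockout cells no stimulus, drugs alone, antigen-loaded targets alone or both, each with LFA-1-blocking antibody or an isotype control.
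2. Pre-incubate the T cells for 5 minutes at 37 °C with drugs and antibody at double strength. Add targets or medium to reach 10 ng/mL PMA, 1 µM A23187 and 10 µg/mL antibody.
3. Incubate for 90 minutes at 37 °C with labelled anti-Lamp1, then stain for CD69.
4. Stain the targets for ICAM-1, since degranulation against targets lacking it can resist LFA-1 blockade and still need talin.
5. If targets add much more Lamp1 than drugs alone give in controls, measure conjugates, with LFA-1 blockade as a reference. Mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate for 90 minutes at 37 °C and resuspend in 2% paraformaldehyde. Divide double-positive events by all T cell events.

If drugs alone give near-maximal Lamp1 in controls, her original reading is reasonable. Otherwise she should pursue adhesion if conjugates fall, allowing for an additional granule defect, and examine local TCR signalling, integrin pulling, granule delivery and fusion if they do not. I would approve the plan with these additions.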